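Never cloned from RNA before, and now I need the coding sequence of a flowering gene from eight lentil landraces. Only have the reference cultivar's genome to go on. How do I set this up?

I'd amplify the coding sequence by RT-PCR and Sanger sequence the products directly, cloning only where you need a construct or get mixed traces.

1. Check the reference gene model against pea or Medicago, and search for paralogues and extra first exons upstream. Design two nested, gene-specific primer pairs in the UTRs, within about 100 bases of the coding sequence, since landraces may mismatch one.
2. Sample when the gene is expressed, typically long-day leaves for FT-like genes or shoot apices for meristem genes. Landraces are mixtures, so keep two or three plants of each separate and save their seed. Include the reference cultivar as a control.
3. Grind 50 to 100 mg in liquid nitrogen, extract with a plant RNA kit and treat with DNase. Look for two sharp rRNA bands on a gel.
4. Reverse transcribe 1 µg with oligo(dT), including a no-RT control, and test the cDNA with actin primers.
5. Amplify 1 µl in a 25 µl proofreading PCR for 30 to 35 cycles. Run both forward primers (non-overlapping) separately with the outer reverse primer on every sample, since a duplicated first exon can give two transcripts and one primer may favour either. If bands are faint, nest with the inner pair.
6. Clean up and sequence both strands, adding internal primers every 600 bases or so. If a plant's two products disagree, sequence the genomic locus, including upstream, before choosing either.
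7. Where cloning is needed, use a blunt vector and sequence four to six colonies, or about twelve per reaction for mixed products.

If expression is too low, amplify the exons from genomic DNA instead, although that won't confirm splicing.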